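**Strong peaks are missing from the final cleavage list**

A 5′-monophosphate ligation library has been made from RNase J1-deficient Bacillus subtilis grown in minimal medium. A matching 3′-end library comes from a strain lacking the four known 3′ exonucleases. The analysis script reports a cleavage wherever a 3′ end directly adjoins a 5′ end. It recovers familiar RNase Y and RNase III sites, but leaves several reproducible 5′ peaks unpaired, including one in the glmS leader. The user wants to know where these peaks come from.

Look for a cut two nucleotides upstream of each unpaired peak, using libraries that can capture hydroxyl ends. The glmS ribozyme and EndoA generate 5′-hydroxyls, so the first nucleotide after the cut (+1) gives little or no ligation signal. In this background, an unidentified activity removes two nucleotides and leaves a monophosphate at +3. Meanwhile, the upstream fragment carries a 3′ or cyclic phosphate that blocks ligation. A script requiring adjacent ligatable ends misses such sites.

1. **Confirm the peaks.** Take the 90% winsorized mean of the downstream 50 nt, omitting the closest two, as background. Start by requiring a count over 7.5 times background and over 10 reads per million coding-sequence reads.
2. **Recover the original 5′ ends.** Use end-enriched sequencing with cDNA circularization. Kinase treatment before ligation should also bring back +1.
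3. **Remake the 3′ library.** Dephosphorylate the exonuclease mutant's RNA before adding the adapter.
4. **Overlay the tracks.** A 3′ end that meets a newly recovered 5′ end, with the monophosphate peak 2 nt beyond, suggests trimming. Annotate the cut at that junction. Leave directly ligatable, adjoining pairs unchanged.
5. **Review clusters before merging.** Trimming can recur while the upstream end stays fixed. At EndoA sites, expect only +3 when +6 is guanosine, +3 and +5 when it is a pyrimidine, and additional peaks at +6 or beyond when it is adenosine. Fragment stability may contribute to these patterns.
6. **Test the source.** Search near unexplained peaks for the EndoA motif, since exonuclease mutants show EndoA cleavage not seen in wild type. Deleting the initiating nuclease should eliminate both original and shifted ends, relative to local RNA levels.

At glmS, trimming does not require EndoA, YlbF, RppH, or RNases Y, III, J1 or J2, so expect that peak to persist in those mutants. For other hydroxyl ends, wild-type cells or other species, establish the offset with steps 2 to 4.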